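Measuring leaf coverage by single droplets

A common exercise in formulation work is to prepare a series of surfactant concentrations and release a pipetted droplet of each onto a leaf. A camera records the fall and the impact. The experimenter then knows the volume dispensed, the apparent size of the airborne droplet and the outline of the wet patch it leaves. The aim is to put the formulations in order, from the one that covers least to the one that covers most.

Rank formulations by settled wetted area, A, keeping liquid volume, release height and measurement time constant. The customary spreading factor, patch diameter divided by airborne diameter, assumes that droplets contain only liquid. Pipetted surfactant droplets can enclose bubbles, more often at higher concentrations, and the enlarged denominator can make this factor decline while coverage improves. Where a dimensionless value is required, use √(4A/π)/Dₗ, obtaining Dₗ = (6V/π)^(1/3) from the liquid volume V. Evidence on how commonly bubbles occur is limited, so examine your images and compare airborne diameters with Dₗ.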